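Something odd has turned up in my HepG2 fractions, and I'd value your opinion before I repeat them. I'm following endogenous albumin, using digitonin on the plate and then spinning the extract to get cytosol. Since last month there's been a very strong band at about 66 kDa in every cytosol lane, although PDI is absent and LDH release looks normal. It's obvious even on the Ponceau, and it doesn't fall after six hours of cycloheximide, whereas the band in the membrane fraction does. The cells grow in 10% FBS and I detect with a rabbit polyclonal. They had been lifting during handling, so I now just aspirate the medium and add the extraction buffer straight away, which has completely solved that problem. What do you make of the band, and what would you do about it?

The band is almost certainly bovine serum albumin from leftover medium. Medium with 10% FBS contains roughly 2 to 3 mg/mL BSA, so without a wash, even 20 µL adds about 50 µg to your extract. That explains the Ponceau band and its indifference to cycloheximide, and polyclonals against human albumin often cross-react. Your PDI and LDH results suggest the permeabilization itself is fine, and the membrane band is behaving like newly made albumin being secreted.

To confirm, put medium in a cell-free well, aspirate and extract as usual. Run that beside washed and unwashed cell extracts and a little pure BSA. A band from the empty well would settle it.

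For the repeat, I'd restore the washes and tackle the lifting separately:

- Plate on collagen I or poly-D-lysine, and use the cells after about 48 hours at 70 to 80% confluence.
- Wash three times with room-temperature PBS containing calcium and magnesium, pipetting gently down the wall.
- If they still lift, harvest them, wash by pelleting at 200 g and permeabilize in suspension, rechecking LDH and PDI.

An antibody cross-adsorbed against BSA is good insurance, but keep washing, because secreted human albumin also carries over. Avoid BSA in your blocking and antibody buffers, and don't use the affected lanes to quantify cytosolic albumin. If a faint band remains after washing, clear the extract at 100,000 g for 30 minutes before calling it cytosolic, since vesicles carrying albumin can stay in a microfuge supernatant even when PDI is absent.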